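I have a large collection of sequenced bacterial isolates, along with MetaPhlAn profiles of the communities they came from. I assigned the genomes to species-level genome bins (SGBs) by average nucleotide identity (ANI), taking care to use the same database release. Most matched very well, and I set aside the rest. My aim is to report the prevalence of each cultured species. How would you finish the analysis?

Your two sets of SGB labels come from different evidence: whole genomes for the isolates and marker genes for the communities. Even with strong matches and the same release, MetaPhlAn can consistently call one of your bins something else. Its prevalence would then be falsely zero or borrowed from another bin.

Bring back the genomes you set aside, and add a random handful from every assigned bin. Try three to five, although that number has not been validated. Turn each genome into its own simulated read set with ART, using tenfold coverage and your real read length. Process these exactly as you did the communities, with the same version, database and options.

Tabulate ANI labels against the dominant SGBs returned. Agreement needs no action. Uniform disagreement means the whole bin takes MetaPhlAn's label, while a divided bin needs every member profiled and judged separately. The set-aside genomes take their profiler labels too, if they receive one.

Keep both assignments on record, and calculate prevalence using MetaPhlAn's full identifiers. Report it as unknown for anything undetectable in its own simulation.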